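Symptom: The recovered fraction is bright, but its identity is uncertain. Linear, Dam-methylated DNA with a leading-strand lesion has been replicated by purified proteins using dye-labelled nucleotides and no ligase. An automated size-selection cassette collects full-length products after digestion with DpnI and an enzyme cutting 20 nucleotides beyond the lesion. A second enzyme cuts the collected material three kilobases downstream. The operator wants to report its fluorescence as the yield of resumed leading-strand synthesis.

Likely cause: The fraction may include lagging-strand daughters. They can withstand the nearby cut, and the cassette collects them with re-primed molecules. Both are duplex at the distant site, so that digest establishes nothing about their identity.

Diagnosis: Run the collected DNA on a denaturing gel. Unligated Okazaki fragments, a few hundred nucleotides long, indicate contamination. Genuine products contain two nascent strands. After trimming near the origin, the stalled strand equals the trim-to-lesion distance, and the restart strand equals the lesion-to-end distance minus the gap. Make these lengths clearly different.

Remedy: Rebuild with three unique sites spaced from about 20 to 85 nucleotides past the lesion. Re-priming gaps can cover them all, whereas nearly all lagging-strand daughters are cut. Collect separate fractions after DpnI plus the first enzyme, the first two, and all three. Adopt the smallest set that removes the Okazaki signal and preserves both leading-strand products. Confirm that both disappear with undamaged DNA and when an essential origin-firing factor is withheld.

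Limits: Support for this spacing is qualitative and comes from yeast proteins, so let your own fractions decide. Gaps ending before the outermost site used are lost, making the yield a lower bound.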